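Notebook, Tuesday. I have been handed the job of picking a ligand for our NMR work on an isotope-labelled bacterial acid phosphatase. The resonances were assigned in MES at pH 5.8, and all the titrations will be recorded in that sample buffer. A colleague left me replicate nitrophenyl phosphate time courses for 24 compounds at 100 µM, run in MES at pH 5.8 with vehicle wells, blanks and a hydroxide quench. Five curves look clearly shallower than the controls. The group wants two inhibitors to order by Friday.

Can I choose from these plates as they stand? The thing that would stop me is a gap between the pH of the screen and the pH of use. With these enzymes, a compound can seem inactive or stimulating in acid and then inhibit at pH 8, so for an open-ended ligand hunt I would want both before crossing anything off. But our titrations will all be at 5.8, and so was the screen, in the same buffer. Something that inhibits only at 8 is not what I have been asked to find. These plates will do.

I will subtract the blanks, fit the linear stretch of each trace, and divide each slope by the mean vehicle slope. If the five apparent hits fall outside the control scatter in every replicate, I will put them through a dilution series at pH 5.8, varying substrate too so that I can estimate Ki. I also need to check solubility at the much higher concentrations used for NMR. Then I will order the two most potent compounds that stay dissolved.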